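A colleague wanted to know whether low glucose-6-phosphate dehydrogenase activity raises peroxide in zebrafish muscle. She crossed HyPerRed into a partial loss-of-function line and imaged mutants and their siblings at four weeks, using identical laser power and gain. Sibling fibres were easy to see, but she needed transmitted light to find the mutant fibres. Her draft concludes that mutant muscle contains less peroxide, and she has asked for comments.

Dim images arise either when peroxide is low or when little working sensor remains. Weeks of impaired antioxidant metabolism may extinguish a sensor more than ageing alone does, so stressed muscle could look darkest. Sibling controls and fixed settings cannot correct a loss that depends on genotype. Evidence for this loss is limited and comes from flies, so she should test her own fish.

She should image both genotypes at several ages, with sensorless fish to define background. At each age, she should challenge permeabilized muscle with 600 µM peroxide followed by 10 mM pyruvate, adjusting these starting doses for fish. Working HyPerRed should brighten and then decline. Only ages at which both genotypes remain visible and responsive belong in the comparison. Dark fish should be counted by genotype and reported as unmeasurable.

At four weeks, she should stain fixed muscle for 4-hydroxynonenal and divide by a stable reference stain in a defined region. This measures lipid damage without relying on the sensor, although it gives no peroxide concentration. Her present images cannot support her conclusion.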